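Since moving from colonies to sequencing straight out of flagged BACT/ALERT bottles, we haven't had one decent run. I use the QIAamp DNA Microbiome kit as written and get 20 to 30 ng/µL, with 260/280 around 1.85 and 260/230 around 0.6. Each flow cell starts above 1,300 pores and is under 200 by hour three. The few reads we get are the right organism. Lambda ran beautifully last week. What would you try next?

I'd drop the Microbiome kit and extract without host depletion. Your 260/230 suggests carryover is killing the pores, perhaps guanidine from the kit or SPS, the bottle anticoagulant, though the culprit is uncertain. Flagged broth usually gives mostly microbial reads already, so even perfect depletion would add only about 60% more useful data.

1. Let any resin settle and put 1 to 1.5 mL of broth straight into the QIAamp BiOstic Bacteremia kit, which includes inhibitor removal. Add no slow spin or washes first, as pretreatment can spoil this prep too.
2. If 260/230 is below 2.2 or 260/280 below 1.8, clean with 1.8x AMPure beads and two 80% ethanol washes, then remeasure. Confirm the concentration by Qubit. Beads may not rescue your existing extracts.
3. Use 200 ng per rapid barcode and remove human reads computationally.
4. If pores still die, spike the cleaned extract, neat and at 1:10, into a reliable PCR. Inhibition points to SPS, which can survive beads. In that case, try a benzyl alcohol extraction, which removes it.

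Try one new extract on a washed flow cell and watch the pore count for three hours before committing a batch, since one dirty extract can spoil a pool. For anything urgent, growth from a four to six hour plate subculture is often enough.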